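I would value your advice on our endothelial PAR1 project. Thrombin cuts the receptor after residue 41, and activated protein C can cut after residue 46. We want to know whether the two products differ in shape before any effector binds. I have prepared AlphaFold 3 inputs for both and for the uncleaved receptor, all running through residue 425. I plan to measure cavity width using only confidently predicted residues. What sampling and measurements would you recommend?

Change where your inputs end. With the cavity empty, AlphaFold 3 can use the disordered C-terminus as a stand-in effector. Confident helices may then be held open by residues you excluded from measurement, blurring or creating a difference between products.

First, run your present inputs as controls and count the models with tail residues in the cavity. The frequency and effect of insertion are poorly quantified, so compare their widths with the rest.

Next, make the predictions you will interpret. End all three forms at the same residue just beyond helix 8, guided by structures and the pLDDT drop. Omit the signal peptide from the uncleaved form. Use 20 seeds of five models each, verify that helix 8 folds, and try a neighboring boundary.

Plot the Cα distance 3.50 to 6.36 against 5.58 to 8.47, and likewise two ligand-pocket distances, marking active and inactive reference structures. Record N-terminal docking in every form.

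Opening lost on truncation points to the tail. What remains may come from the tethered ligand or training bias, so test differences between the shortened forms with G protein and arrestin recruitment assays.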